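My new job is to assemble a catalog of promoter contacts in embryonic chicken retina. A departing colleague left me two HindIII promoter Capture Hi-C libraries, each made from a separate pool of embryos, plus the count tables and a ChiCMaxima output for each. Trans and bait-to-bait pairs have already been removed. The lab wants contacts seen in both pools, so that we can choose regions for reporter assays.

First I need to define "seen in both." Counts per fragment are low, so chance can move a real summit a few fragments along. If I demand identical coordinates, I might keep less than a tenth of the calls from perfectly sound libraries. Switching to GOTHiC could bring that near half without giving me better loops.

The useful quantity is the gap between each call and the closest one for that promoter in the other pool. I'll make a histogram of those gaps and use it to set a cutoff, trying 20 kb first. Calls with a partner inside the cutoff go into the catalog. I'll record the exact rate beside the higher, tolerant rate, both out of each pool's total calls.

I can't assume this carries over to chicken retina, given that labs have had mixed results. I'll quantile-normalize the smoothed bait profiles and look for common peaks beneath the shifted calls.

For the reporters, 20 kb only identifies a neighborhood. I'll need chromatin marks to nominate particular enhancers within it.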